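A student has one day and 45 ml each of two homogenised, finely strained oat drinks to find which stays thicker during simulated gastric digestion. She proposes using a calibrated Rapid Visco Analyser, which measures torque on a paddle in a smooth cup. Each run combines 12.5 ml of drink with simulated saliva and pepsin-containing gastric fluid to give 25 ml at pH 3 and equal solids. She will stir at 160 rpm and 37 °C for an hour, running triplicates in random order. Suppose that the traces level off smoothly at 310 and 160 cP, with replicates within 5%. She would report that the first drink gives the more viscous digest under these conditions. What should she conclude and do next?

The Rapid Visco Analyser was built for starch pastes, which are thick, stay uniform and grip the cup, so let's see whether these digests behave enough like them.

My first worry would be sensitivity, since a diluted oat drink could be too thin to load the paddle. From what I know of the instrument, though, that trouble begins at a few tens of centipoise. Her lower reading is 160 cP on a calibrated machine, so I can drop that. Could the torque come from turbulence instead? A paddle roughly three centimetres across, at 160 rpm in that liquid, gives a Reynolds number around 15, far too low for turbulence to explain the gap.

The more interesting possibility is that acid and pepsin turn the sample into something other than a uniform liquid. If it curdled, lumps could catch on the paddle, or a mass could slide on a watery layer against the smooth wall, and the more strongly set drink might even read thinner. But oats have no casein, and I would expect their proteins to form fine flocs that this stirring keeps suspended. The drinks are also homogenised and strained, leaving little to settle or jam. Catching or progressive separation should tend to produce spikes, drift or poor repeats, whereas she has smooth plateaus agreeing within 5%. Steady slip is not strictly excluded, but nothing here suggests enough to reverse a nearly twofold difference.

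Is the comparison itself fair? Solids, pH, temperature and stirring are matched, and random order guards against changes over the day. The digests may thin with shear, so their ranking could differ in a gently moving stomach, but she claims it only for these conditions. Triplicates also use 37.5 ml of each drink, and the remaining 7.5 ml would not supply another run.

I am confident in her reading. She should report that the first drink gives the more viscous digest, with apparent viscosities of about 310 versus 160 cP at 160 rpm, pH 3 and 37 °C, and write it up without further experiments.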